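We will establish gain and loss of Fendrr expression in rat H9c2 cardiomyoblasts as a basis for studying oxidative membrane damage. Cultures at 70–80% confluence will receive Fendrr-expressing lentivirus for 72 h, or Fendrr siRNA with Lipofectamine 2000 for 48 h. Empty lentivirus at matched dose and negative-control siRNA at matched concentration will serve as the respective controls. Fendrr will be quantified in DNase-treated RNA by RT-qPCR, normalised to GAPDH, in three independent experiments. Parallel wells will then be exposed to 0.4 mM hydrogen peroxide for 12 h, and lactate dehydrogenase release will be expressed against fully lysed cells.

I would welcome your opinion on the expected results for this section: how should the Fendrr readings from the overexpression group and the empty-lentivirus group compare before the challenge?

Let's start with what the qPCR responds to: any amplifiable template carrying the Fendrr amplicon, scaled to GAPDH. In the empty-virus wells, that is endogenous Fendrr. In the overexpression wells, it is endogenous plus vector-derived sequence, provided our primers sit within the cloned insert.

Could we get a high reading if the construct were not expressed at all? Leftover packaging plasmid and integrated provirus both carry the sequence, but DNase should remove most of that, and a no-RT well will show what remains. Incoming viral genomes are RNA and survive DNase, so they could contribute a little. However, we deliver roughly tens of functional genomes per cell once, along with some defective particles, and these face three days of reverse transcription, decay and medium changes. An active promoter keeps replenishing its transcripts. Carryover could matter for a marginal rise, but is unlikely to account for a large one.

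We might also wonder whether transduction stress moves endogenous Fendrr, which can respond to cell state. Both groups receive the same viral dose for the same time, so that shift should be largely shared. Even if it doubled the baseline, it would only turn, say, a thirtyfold difference into about fifteenfold. To erase the difference, stress would have to induce Fendrr far beyond what the vector supplies, which is unlikely at a tolerated dose. Lipofectamine does not enter this comparison, and the peroxide comes later.

So we expect Fendrr to be clearly higher in the overexpression group, with a lower Ct and similar GAPDH values. With the empty-lentivirus group set to 1, a rough expectation is severalfold to a hundredfold or more, depending on transduction efficiency and how low the endogenous level is. The empty-virus group should stay near the native baseline, and it is the right comparator as planned.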